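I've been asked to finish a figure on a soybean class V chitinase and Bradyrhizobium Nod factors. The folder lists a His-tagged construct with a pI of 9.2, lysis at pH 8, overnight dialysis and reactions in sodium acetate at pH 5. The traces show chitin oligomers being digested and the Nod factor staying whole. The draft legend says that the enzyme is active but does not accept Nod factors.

What catches my eye is that this basic protein has only met Nod factor at pH 5, after extraction fairly near its pI. Either could hide cleavage without abolishing activity on chitin, so I can't support that legend yet.

I need new protein, lysed cold and eluted at pH 7.5. I'll have glycerol waiting so that an equal volume goes in immediately, followed by 500 mM sodium acetate, pH 4.0, to reach pH 7.0. A blank titration should put that near 0.47 volumes. I won't dialyse, because diluting to 0.25 µg/mL should leave little imidazole.

That same day I'll start 12-hour reactions at 37 °C with 60 µM Nod factor, 25 mM potassium phosphate at pH 7.0, 0.5% DMSO and 10 µg/mL BSA, plus empty-vector controls. Butanol extraction, C18 separation and mass spectrometry will identify any acylated products.

The precedent is just one enzyme, and I don't know which change matters, so I'll keep them all. Another blank would send me to a pH 5, 6 and 7 comparison, higher doses with imidazole controls, and other Nod factors.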